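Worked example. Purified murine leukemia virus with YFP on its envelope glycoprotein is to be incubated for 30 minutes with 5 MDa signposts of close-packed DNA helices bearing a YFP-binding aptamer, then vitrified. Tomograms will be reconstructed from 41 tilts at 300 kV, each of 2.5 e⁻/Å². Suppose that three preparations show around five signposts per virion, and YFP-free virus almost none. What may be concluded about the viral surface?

The virions display YFP-tagged envelope glycoprotein on their outer surface, where it is accessible to the aptamer. Each attached signpost marks the approximate position of a tagged protein, so an average virion has at least about five accessible sites.

The YFP-free virus establishes the specificity. It offers essentially the same membrane and viral proteins, so signposts that merely stuck to virus, or happened to lie beside it in the ice, would appear in similar numbers in both samples. Their near absence from the control, together with consistent labelling in three preparations, ties attachment to YFP. The signposts are far too large to cross an intact membrane, which places that YFP outside.

One might wonder whether the tags survive the imaging well enough to be recognised. The total exposure is 41 × 2.5, or about 103 e⁻/Å², which is ordinary for cryotomography. It erases fine molecular detail, but identifying a signpost requires only its overall shape, tens of nanometres across. Close-packed DNA is rich in phosphorus and gives strong contrast, and a 5 MDa object should remain readily visible at this dose. The control receives the same exposure, so radiation damage cannot explain the difference between samples either.

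Following each post to its base locates the glycoprotein to within several nanometres, allowing for the aptamer, YFP and their flexible connections. The count is a minimum because binding need not reach saturation, and one bulky signpost can obstruct neighbouring sites. The result therefore identifies and locates a subset of the envelope spikes on individual virions, with roughly five labelled per particle.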